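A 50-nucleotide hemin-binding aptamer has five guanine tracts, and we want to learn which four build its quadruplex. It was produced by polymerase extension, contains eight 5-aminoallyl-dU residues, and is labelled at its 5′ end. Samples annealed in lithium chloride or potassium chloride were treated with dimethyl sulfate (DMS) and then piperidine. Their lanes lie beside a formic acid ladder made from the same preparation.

Under light treatment, each visible fragment ends just before one damaged residue, and longer fragments run higher. A band's rank therefore counts the cleavable sites up to that point.

Let A(n), G(n) and X(n) count the adenines, guanines and aminoallyl-dU residues from a securely identified anchor through position n. Thymine would contribute nothing, but aminoallyl-dU is cut in both chemistries. For a band at n, this gives:

Ladder rank = A(n) + G(n) + X(n)

DMS rank = G(n) + X(n)

The customary reading omits X(n). After three modified residues, it consequently overshoots by three guanines in a DMS lane, enough to name the wrong tract.

Number the ladder and lithium lane with the full expressions, then carry those assignments across to potassium. Set the X bands aside, as they could pass for exposed guanines. For each true guanine, protection is 1 − (potassium intensity / lithium intensity), using background-subtracted signals normalised to lane totals.

The X term rests on slender evidence and predicts no particular band strength. To test it, probe the thymine equivalent and look for gaps at those positions.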